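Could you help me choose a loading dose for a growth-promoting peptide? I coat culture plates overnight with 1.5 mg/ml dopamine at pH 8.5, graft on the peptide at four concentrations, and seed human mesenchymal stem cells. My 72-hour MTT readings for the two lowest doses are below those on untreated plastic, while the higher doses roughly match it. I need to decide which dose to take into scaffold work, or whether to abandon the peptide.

Add a polydopamine-only group and judge every dose against it before you drop anything. Plastic already supports these cells, and a substantial polydopamine layer can strengthen attachment while slowing division through contact. Expect that layer to read above plastic for roughly 12 hours and below it over 24–72 hours, with fewer cells of similar activity. A dose that merely matches plastic could therefore be making up a real deficit.

1. Prepare untreated plastic, polydopamine alone and each peptide dose as separate groups. Serum in the medium does not substitute for a grafted coating.
2. Pilot shorter and more dilute dopamine treatments too, since these may cause no detectable slowdown.
3. Seed no more than about 4,000 cells per well in 96-well plates. Read at 6, 24, 48 and 72 hours, and divide by time-matched plastic to find any crossover.
4. Estimate cell number from DNA in sister wells, and divide the blank-corrected MTT signal by it. A lower total with the same ratio indicates fewer cells.
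5. Check division with EdU. During exponential growth, calculate doubling time as elapsed time × ln 2 / ln(final count / initial count), starting from attached cells.
6. Measure adhesion separately as the fraction retained after inverted centrifugation at 900 g for 10–15 minutes.
7. Expose cell-free coatings to MTT and its formazan product, test free polydopamine particles on cells, and repeat with an ATP assay. Harmless particles do not exclude a contact effect.

Take forward the lowest dose that gives close to the best improvement in doubling time over polydopamine alone, and report its performance against plastic as well. Findings on polydopamine vary among labs, so let your pilot establish whether there is a deficit and how large it is. Recheck on the scaffold itself, because better attachment can outweigh slower division on a material that cells barely stick to.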